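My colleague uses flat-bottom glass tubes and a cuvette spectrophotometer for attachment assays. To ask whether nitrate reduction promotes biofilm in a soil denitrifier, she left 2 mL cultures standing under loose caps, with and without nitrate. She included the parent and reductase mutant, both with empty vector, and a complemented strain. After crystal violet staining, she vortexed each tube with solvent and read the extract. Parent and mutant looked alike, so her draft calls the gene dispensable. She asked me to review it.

The conclusion needs another run, with the tubes examined before any solvent goes in. A standing tube, like a microplate well, can support a collar of cells at the air surface and a film on its oxygen-starved base. Nitrate may affect mainly the base. An empty vector can build up the collar enough to obscure a twofold effect, and vortexing pools the dye from both. I recommend the following.

1. Add parent and mutant without plasmids, and grow all five strains with and without nitrate. The added pair tests the gene directly and shows whether the vector or selection shifts the baseline. How widely that happens is unknown.
2. Stain, rinse and dry the tubes. Photograph each in profile and from beneath, and give collar and base their own scores. This matters most, because extraction destroys the pattern.
3. If collars dominate or differ between strains, place 0.5 mL of 30% acetic acid on the base, avoiding the walls. Leave it covered and still for 15 minutes, then transfer all of it into 0.5 mL of fresh solvent.
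4. Dissolve the remaining stain in 2.5 mL for 15 minutes, making sure the collar is submerged.
5. Read both extracts in semi-micro cuvettes at 590 nm against identically handled blanks. Each amount is (absorbance − blank) × dilution factor × extraction volume. Use 2 and 0.5 mL for the base, and 1 and 2.5 mL for the collar.
6. Compare nitrate responses between strains for base, collar and sum, having named the base as the primary measure in advance.

The two-stage extraction is unvalidated, so pilot it. The first portion should clear the base and spare the collar, and the amounts should add up to those from parallel tubes extracted whole. Failing that, quantify the base photographs. Finally, verify complementation by measuring nitrite formation.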